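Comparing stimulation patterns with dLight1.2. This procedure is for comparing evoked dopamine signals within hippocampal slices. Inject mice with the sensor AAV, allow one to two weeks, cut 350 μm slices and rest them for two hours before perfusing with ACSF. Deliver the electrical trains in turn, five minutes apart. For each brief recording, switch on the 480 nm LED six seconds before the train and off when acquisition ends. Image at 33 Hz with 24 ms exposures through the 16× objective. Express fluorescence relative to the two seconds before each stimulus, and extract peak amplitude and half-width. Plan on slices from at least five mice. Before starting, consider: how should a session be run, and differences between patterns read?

Let's follow the dopamine. A train releases it from sparse terminals, most diffuses away or is taken up, and a little binds dLight. Could one train leave less for the next? Five minutes should allow substantial recovery, so we expect modest rundown at most. Noradrenaline is released too, but the sensor strongly prefers dopamine, so it would need a large excess to dominate.

Next, bound sensor gives us photons, and some sensor bleaches. To reorder our patterns, that loss would have to distort responses as much as the patterns differ. But we illuminate only briefly, and dividing by each fresh baseline largely cancels proportional sensor loss. Background fluorescence makes that cancellation imperfect, though the remainder should be small. Half-width is unaffected by simple scaling, and the first four seconds of light let the fastest settling pass before our baseline begins.

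So we run the session as planned, holding the field, electrode, current and LED power fixed. We vary pattern order between slices, repeat the opening train at the end, and take one unstimulated sweep to see any drift. We compare patterns within slices and summarise by mouse. A higher peak means a larger evoked dopamine signal, and a greater half-width means a longer one, reflecting train duration, clearance and sensor kinetics together.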